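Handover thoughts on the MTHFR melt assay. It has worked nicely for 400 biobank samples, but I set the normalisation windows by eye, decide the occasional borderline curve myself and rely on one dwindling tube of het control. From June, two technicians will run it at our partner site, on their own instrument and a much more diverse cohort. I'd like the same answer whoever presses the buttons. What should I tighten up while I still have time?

My priority is to replace my judgement with written rules, then prove they work on the partner's instrument before June.

- Controls come first, because sourcing takes time. I need plentiful, sequence-confirmed DNA for all three genotypes, from the biobank or Coriell, compared with the old het and frozen in single-use aliquots. Every plate gets all three and a blank.
- The new cohort may carry variants I haven't met. I'll check the amplicon and the full length of both primer sites across gnomAD ancestries and redesign now if needed. A primer mismatch, sometimes even at the 5′ end, can make one allele amplify poorly and push a het's curve toward a homozygote's.
- Normalisation windows should be about 1 °C wide, at fixed offsets from the control melting temperature. I'll derive call thresholds from my 400 samples, then verify and lock them on their instrument.
- The protocol must fix the master mix, DNA input (say 10 to 20 ng) and melt settings. Failed controls void the plate. Borderline curves, unfamiliar shapes (including a second het shape) or a Cq over three cycles behind the controls get one repeat, then sequencing across both primer sites. If a variant there is skewing curves, we move the primer and revalidate.

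For sign-off, each technician will independently run about 40 blinded samples on two days, including my awkward ones, with no wrong calls and under 5% unresolved. We'll also sequence 5 to 10% of the early cohort, including apparent homozygotes, using outside primers. If their instrument cannot separate the homozygotes reliably, I'll switch to a TaqMan assay.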